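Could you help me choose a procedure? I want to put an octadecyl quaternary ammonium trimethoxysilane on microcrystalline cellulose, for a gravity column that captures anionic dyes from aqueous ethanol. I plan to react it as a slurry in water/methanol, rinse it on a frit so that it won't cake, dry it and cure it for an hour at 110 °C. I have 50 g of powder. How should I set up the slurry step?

Many people would fret about scorching the powder, but an hour at 110 °C is far too mild for that.

I would design around your rinse, since it arrives while the coating is still uncured. Recipes that finish with heat often assume that the reagent has been left to dry on the surface. Put a rinse in between, and the bath itself must do enough chemistry to keep the reagent there.

The familiar pH 4 silane bath is chosen to delay condensation. On your frit, that could send the silane into the filtrate, leaving a column of plain cellulose whose early dye breakthrough looks like bad packing.

Nanofibrillated cellulose does lose almost all of this silane when washed after a pH 4 treatment. Given a day at pH 8, it stays cationic even through ethanol, probably because condensation gets ahead of the wash. I can't promise the same for your coarser powder, so try a gram at each pH.

For the pH 8 trial, put 83 mL of 42 wt% methanolic silane into 333 mL water, adjust with dilute sodium hydroxide and stir for two hours. Add the powder in 32 mL water and 133 mL methanol, recheck the pH, and stir for 24 hours without heat. Rinse, dry and cure, then wash with ethanol. A successful batch should show stronger infrared alkyl bands and bind more dye than untreated powder. If it does, test smaller doses against this generous one. Examine it under a microscope and check its flow in a short column before treating the rest, because aggregates formed at pH 8 could clog the bed.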